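It is easy to blame the fish when a sole's sperm swim badly. Yet just minutes spent measuring the undiluted semen reduce motility, probably because urine collected with it triggers the sperm too soon. The remedy is to load the syringe with storage solution beforehand.

A mouse can be misjudged too. Its blood may seem short of the amino acid arginine after a couple of hours on ice, probably because an enzyme has been consuming it in the tube. In both cases, changes after collection pass for facts about the animal.

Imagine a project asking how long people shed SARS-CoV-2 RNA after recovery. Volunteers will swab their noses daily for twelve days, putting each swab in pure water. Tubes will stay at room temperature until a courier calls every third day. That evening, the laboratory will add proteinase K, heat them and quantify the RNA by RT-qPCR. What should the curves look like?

These specimens wait untreated for unequal times, so any continuing reaction will have gone furthest in the oldest. Nasal enzymes that cut RNA correspond to the urine and the blood enzyme. The true decline might therefore acquire a three-day ripple, with each batch's oldest swab reading too low, and shedding could appear to end early. How large that distortion would be is unknown.

Home volunteers can't process samples at once, but they can borrow the preloaded syringe idea. Give them tubes with proteinase K already in the water, 0.4 mg in 1 mL. A fresh batch will last the twelve days unrefrigerated, and viral RNA remains stable in it for three, probably because the protease dismantles the nasal enzymes. Confirm this with paired swabs, and heat returning tubes unopened, 30 minutes at 37°C then 30 at 75°C, treating them as infectious until that step is validated.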